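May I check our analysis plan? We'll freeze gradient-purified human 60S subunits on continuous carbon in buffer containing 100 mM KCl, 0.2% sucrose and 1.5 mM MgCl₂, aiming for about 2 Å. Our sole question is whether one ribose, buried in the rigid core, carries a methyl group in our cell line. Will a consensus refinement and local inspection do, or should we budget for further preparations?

Very little of your purification medium remains, which matters if it was sheltering the feature to be measured. Handling damage can then be mistaken for a natural absence. With sucrose this low, free 60S subunits can lose peripheral rRNA order, possibly at interfaces. That is why work on their periphery calls for about 12% during concentration and 1.2% on the grid.

Your particles may well suffer that disorder, but it cannot add or remove a covalent methyl group, and your site lies in the core, which can still reach about 2 Å under these conditions.

Go ahead with the consensus refinement, with no extra preparation on this account. Confirm the local resolution as usual, and judge the density against nearby riboses known to be methylated or unmethylated.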